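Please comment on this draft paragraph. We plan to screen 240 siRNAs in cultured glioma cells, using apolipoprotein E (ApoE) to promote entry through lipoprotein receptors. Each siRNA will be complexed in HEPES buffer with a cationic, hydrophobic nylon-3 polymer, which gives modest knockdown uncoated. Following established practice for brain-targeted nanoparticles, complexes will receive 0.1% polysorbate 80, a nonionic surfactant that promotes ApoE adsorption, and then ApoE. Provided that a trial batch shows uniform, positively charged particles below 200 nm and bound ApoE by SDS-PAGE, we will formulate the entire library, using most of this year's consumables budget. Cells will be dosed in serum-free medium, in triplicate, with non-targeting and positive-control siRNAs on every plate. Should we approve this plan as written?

Most of the year's budget rests on that trial batch, so I am asking whether it could pass while the particles fail to silence anything. Size and uniformity exclude gross aggregation. Serum proteins might displace ApoE, but you dose without serum, so I can drop that. The plate controls would expose toxicity or failed delivery, although only after the library has been formulated.

Now, why does this polymer work uncoated? Its charge binds siRNA, and my understanding of cationic, hydrophobic polymers is that their hydrophobic groups help disrupt membranes, letting cargo escape from endosomes. Polysorbate 80 has an oily tail that should associate with those same groups, and a bulky hydrophilic head that could mask them. The established coating practice comes largely from solid particles, where the surfactant sits on a stable core. Here it could cover the working part of the carrier, or loosen a complex held together partly by hydrophobic contacts.

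Would your checks notice? Complete disassembly would probably show up in sizing. But a nonionic surfactant can leave particles small, positive and decorated with ApoE while weakening endosomal escape. Even a good uptake measurement would not reassure me, since receptors could deliver more siRNA into compartments it never leaves. With only modest knockdown to begin with, you have little activity to spare. I cannot say that this will happen, but it is a credible risk, and I am sure the proposed criteria cannot exclude it.

The surfactant may also be unnecessary. A cationic, hydrophobic surface could well adsorb ApoE directly, so there is an obvious alternative to compare at little cost.

I would withhold approval as written and make the spending conditional on a small knockdown trial in your glioma cells. Compare uncoated complexes, polysorbate alone, ApoE alone and polysorbate followed by ApoE, each carrying the positive-control or non-targeting siRNA under screening conditions. Formulate the library only with a version that gives specific knockdown strong enough to screen, even if that means deleting polysorbate from the paragraph.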